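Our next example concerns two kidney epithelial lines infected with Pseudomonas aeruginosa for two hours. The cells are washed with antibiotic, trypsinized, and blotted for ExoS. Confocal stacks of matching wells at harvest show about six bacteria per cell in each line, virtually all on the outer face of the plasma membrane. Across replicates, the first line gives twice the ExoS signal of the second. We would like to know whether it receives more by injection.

A band like this can mislead when one line engulfs more bacteria, because their effector is sheltered from trypsin too. But remember where the bacteria were at harvest. They were outside in both lines, so there is no appreciable internal population to contribute signal.

We can therefore read the blot in the ordinary way. Keep the exposure within the linear range, normalize to a host loading control, and compare the replicates. With binding equal, roughly twice as much injection into the first line is a reasonable interpretation.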